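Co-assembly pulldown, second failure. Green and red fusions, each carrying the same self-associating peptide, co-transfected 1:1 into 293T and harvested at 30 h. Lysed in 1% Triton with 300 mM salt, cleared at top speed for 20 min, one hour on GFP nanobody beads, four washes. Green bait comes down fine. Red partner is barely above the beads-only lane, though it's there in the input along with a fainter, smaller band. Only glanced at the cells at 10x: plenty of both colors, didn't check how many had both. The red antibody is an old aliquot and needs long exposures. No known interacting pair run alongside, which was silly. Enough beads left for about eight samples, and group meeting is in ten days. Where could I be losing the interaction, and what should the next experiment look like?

I suspect you're losing it in the clearing spin. Twenty minutes at top speed can pellet the co-assemblies, leaving mostly unassembled bait for the beads. Next likeliest is dissociation during lysis and washing, followed by weak detection or poor co-expression. The smaller red band could lack the peptide, but many red proteins also fragment on boiling.

Before using more beads, image at 40x or higher for cells with both colors and shared puncta, though monomeric fusions can cluster and still look diffuse. Then blot equal fractions of total lysate, supernatant and pellet with fresh red antibody. Both proteins in the pellet implicates the spin, while shared puncta with soluble proteins suggests dissociation. If few cells have both colors, premix the plasmids before adding reagent. If either fusion is diffuse and soluble, check its map, since a short β-sheet peptide such as Y15 may assemble poorly at the extreme C-terminus. If yours is built that way, test a version with the peptide at the N-terminus or followed by HA.

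Next, lyse in 150 mM salt and 0.2% Triton with protease inhibitors, clear at 500 g for five minutes, bind for an hour and wash three times quickly. Use four samples: your pair, peptide-free GFP with the red partner, a known interacting pair or GFP-red fusion, and your pair crosslinked before lysis (1 mM DSP in PBS for 30 minutes, quenched with Tris, eluted with reducing buffer). The peptide-free control matters because assemblies can settle with beads nonspecifically.

That leaves four samples for a repeat. If the pulldown still fails, colocalization plus co-sedimentation would make a respectable group meeting result.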